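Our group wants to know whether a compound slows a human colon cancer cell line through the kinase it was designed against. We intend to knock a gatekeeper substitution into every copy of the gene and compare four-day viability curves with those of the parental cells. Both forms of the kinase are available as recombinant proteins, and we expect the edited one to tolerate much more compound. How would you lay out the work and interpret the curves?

Find out what the edit costs the enzyme before you interpret viability. In the malaria parasite, a gatekeeper change makes CDPK1 inhibitor-resistant but roughly half as active, while the cells grow normally and are just as sensitive or slightly more so. Overlapping curves alone would therefore be poor grounds for rejecting your target.

1. Confirm resistance by comparing the purified proteins' IC50s.
2. Measure how fast each phosphorylates a separate substrate without inhibitor, and divide by the amount of enzyme. Give this the most care. Healthy cultures do not prove normal activity, and a kinase can still phosphorylate itself when it barely touches other substrates.
3. Derive two edited clones independently and assay them alongside the parent, so that one clone's peculiarities cannot decide the answer.
4. Include a drug with an unrelated mechanism, such as paclitaxel, to detect a general change in sensitivity.
5. Measure target inhibition in treated parental and edited cells, for example by blotting a phosphosite specific to your kinase.
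6. For each independent run, calculate log(edited EC50/parental EC50). Take the mean and its confidence interval, then back-transform. Replicate enough to resolve a 1.5-fold shift.
7. If the enzyme is weakened and the cells lack resistance, screen your compound against plausible backup kinases. One way to probe further is to add curves for a selective backup inhibitor and for a second target inhibitor that spares the backup and that the mutant protein resists.

Conclude that the compound acts on target if both clones resist it strongly and specifically. Extra sensitivity limited to compounds that hit the backup suggests heavier reliance on that kinase. If the clones resist only the second target inhibitor, the allele works and your compound probably has an additional target. If they resist neither, keep off-target action as a leading explanation and begin broader target profiling.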